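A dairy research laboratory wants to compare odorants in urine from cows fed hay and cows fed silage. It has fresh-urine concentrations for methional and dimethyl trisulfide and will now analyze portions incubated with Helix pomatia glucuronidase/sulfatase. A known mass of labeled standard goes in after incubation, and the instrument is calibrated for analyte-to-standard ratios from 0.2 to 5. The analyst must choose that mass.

A quick calculation would assume no increase, since neither molecule has an obvious conjugation site, and risk severe underspiking. Let C be the untreated concentration, V the urine volume and R the fold change on treatment. The flask holds CVR of analyte, so spike S gives the ratio CVR/S. Choosing S = CV makes that ratio R, which exceeds calibration whenever R > 5. In human urine, limited evidence puts R around ten to fifteen for these compounds. Structure cannot predict it, because their precursors are unknown. Measure R in several paired cow samples, then set S = CVR.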